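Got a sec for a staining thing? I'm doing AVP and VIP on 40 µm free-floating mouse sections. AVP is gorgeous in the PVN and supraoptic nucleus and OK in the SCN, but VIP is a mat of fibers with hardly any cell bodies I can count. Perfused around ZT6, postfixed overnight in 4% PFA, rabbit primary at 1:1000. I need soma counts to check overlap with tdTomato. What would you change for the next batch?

I'd pretreat with colchicine. VIP is shipped rapidly into axons, so fibers swamp the somata, and blocking transport lets it build up in cell bodies. A typical starting point is 10 to 20 µg in 1 to 2 µl saline into the lateral ventricle, with perfusion 24 to 48 hours later. It needs protocol approval and close monitoring, and it makes mice ill and disturbs rhythms, so use a separate cohort.

Before committing animals, try these on spare sections:

- Titrate the primary at 1:2000, 1:5000 and 1:10,000 for 48 to 72 hours at 4°C in 0.3% Triton, aiming for even penetration and less fiber glare.
- Try citrate retrieval at pH 6 and 80°C for 20 to 30 minutes. Heat can kill tdTomato fluorescence, so recover it with a non-rabbit anti-RFP.
- Take confocal stacks of the ventral SCN at 40x or 63x in 1 µm steps, with VIP in far-red. Count cytoplasmic rings around DAPI nuclei in single planes, since projections bury them, and score with tdTomato hidden.

For the next perfusions, also cut the postfix to 4 to 6 hours.

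If colchicine isn't an option, use RNAscope or HCR for Vip and tdTomato. The mRNA marks somata without the fiber mat, making this the better choice if you need counts from your behavioral animals.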